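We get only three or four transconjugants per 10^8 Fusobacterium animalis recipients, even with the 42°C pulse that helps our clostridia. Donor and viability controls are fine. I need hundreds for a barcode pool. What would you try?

I'd swap the heat pulse for ethanol and scale up. Your yield is normal for F. animalis, and the stress that helps clostridia needn't help here. Give the recipient alone 15 minutes in 12% (vol/vol) ethanol, then wash it out before adding donor. That can raise efficiency about fourfold, but may not suit every strain, so first compare ethanol, heat and no treatment on split cultures. Judge by total colonies, since killing recipients can inflate the ratio, and reduce the dose if survival is poor.

Then spread 10^10 recipients over many spots at your present density. That should give 300 to 400 colonies at your current yield, and perhaps over a thousand with ethanol. Use far more barcodes than colonies so nearly every clone is unique, and sequence the final pool, since outgrowth creates siblings.

If that falls short, go after restriction. Identify your strain's methylation motifs from REBASE or by PacBio or nanopore sequencing of native DNA. If the vector has only a few sites, remove them, checking the barcode flanks too. If there are many, express the strain's methyltransferases in the donor, including specificity subunits for type I systems. Compare against the original vector and donor before rebuilding the library. For a quicker clue, electroporate equal amounts of plasmid isolated from a transconjugant and from E. coli. A big advantage for the former points to restriction, though two blanks tell you nothing.

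Poor plasmid establishment comes next, so try another fusobacterial replicon if you have one. Also test four hours of nonselective anaerobic recovery and the lowest antibiotic concentration that keeps recipient-only plates clean. For repeated libraries, a restriction knockout or more permissive strain is worth the effort.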